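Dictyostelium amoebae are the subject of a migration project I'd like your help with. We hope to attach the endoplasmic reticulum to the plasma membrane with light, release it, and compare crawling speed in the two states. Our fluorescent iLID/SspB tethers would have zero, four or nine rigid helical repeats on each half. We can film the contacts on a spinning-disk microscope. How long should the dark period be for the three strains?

Compare recovery of the zero- and nine-repeat tethers at matched expression before fixing any dark period. In human U2OS cells, longer rigid spacers make larger contacts that clear more slowly and leave more behind. That trend isn't established in amoebae, but if it carries over, some supposedly released cells would be crawling while still tethered.

Record membrane fluorescence before illumination, then give both strains the same pulse. Film with non-activating wavelengths for at least five half-times of the slower strain. Segment the contacts and fit their area fraction to A(t) = P + (A_peak − P)exp(−kt), letting the plateau P vary. Calculate the half-time, ln2/k, and the fraction left, (P − A₀)/(A_peak − A₀), with A₀ as baseline. Compare these across all cells and then among cells of similar initial brightness.

If neither comparison shows a difference, use one dark period. If matching removes it, control expression. If it persists, calibrate each strain's rest, confirm return to baseline, and study migration with the one that recovers best.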